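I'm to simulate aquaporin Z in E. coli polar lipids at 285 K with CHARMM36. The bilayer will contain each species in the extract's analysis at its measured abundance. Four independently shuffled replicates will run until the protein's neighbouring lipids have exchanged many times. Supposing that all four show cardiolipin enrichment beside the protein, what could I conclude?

Memory of the starting arrangement is the obvious worry, but independent shuffles and repeated exchange answer it.

This is also a model of a natural blend in the cold. Such models can pack too tightly when pruned to their commonest ingredients, probably through skewed proportions and lost variety. Reports differ, so a pruned version would need checking, even after preserving saturation with a doubly kinked lipid and substituting 18:1 Δ9 for native Δ11.

But my species list is the whole analysis. The minor chains are present and the saturated fraction is the extract's own, leaving nothing to compensate for. Full composition is also the preferred choice for lipid sorting. I'll keep the native chains, run as planned, and read consistent enrichment as a preference for cardiolipin within this force field.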